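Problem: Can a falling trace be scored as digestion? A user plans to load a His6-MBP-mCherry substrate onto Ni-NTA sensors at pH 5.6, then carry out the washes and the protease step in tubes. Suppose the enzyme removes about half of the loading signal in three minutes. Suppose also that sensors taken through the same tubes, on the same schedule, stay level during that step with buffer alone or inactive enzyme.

Answer: Yes, it can. Trouble arises when substrate washing off is mistaken for digestion, or when an early wash is used as background. Near pH 5.5, these substrates lose signal in a first tube wash and level off in a following drop wash, so that early slope overstates later drift.

Here, the controls share the reaction's vessel and timing, and they are level. Drift is therefore negligible during the measurement, whatever governs the early loss. Keep the all-tube procedure and score the fall as cleavage.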